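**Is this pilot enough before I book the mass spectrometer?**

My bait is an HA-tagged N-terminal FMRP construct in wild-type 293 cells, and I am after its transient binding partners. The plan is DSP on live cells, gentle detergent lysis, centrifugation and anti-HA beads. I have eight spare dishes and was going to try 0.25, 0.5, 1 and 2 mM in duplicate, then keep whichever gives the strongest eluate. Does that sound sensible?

Move the whole series down about a hundredfold, and spend your eight dishes on 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Around 0.5–1 mM, this kind of bait becomes largely insoluble, probably because its RNA-protein complexes get linked to each other. You should expect good solubility nearer 1–10 µM, so your plan would probably just select the least bad of four excessive doses.

Give the washed cells 30 minutes in PBS with DSP at room temperature, followed by 15 minutes with 20 mM Tris, pH 7.5. Save the pellets when you clear the lysates. Probe reducing blots for HA and endogenous FMRP, loading the same cell equivalent of each fraction. Work out pellet divided by supernatant for each protein, and keep the highest dose before either value clearly rises above the zero-DSP dish. If the pilot falls through, use 10 µM.

These figures have little testing behind them, and low-dose DSP may not outperform none. Before booking, confirm bait enrichment, compare partner recovery with and without crosslinker, and check for slower bands on a non-reducing gel.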